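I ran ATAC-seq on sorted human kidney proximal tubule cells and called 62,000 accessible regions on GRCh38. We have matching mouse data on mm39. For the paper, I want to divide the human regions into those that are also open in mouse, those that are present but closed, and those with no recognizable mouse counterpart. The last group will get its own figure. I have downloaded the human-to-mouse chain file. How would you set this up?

Your last group needs evidence beyond that chain file. Alignment pipelines anchor and filter matches differently, so each misses sequence that another finds, whichever assay produced the intervals. No liftOver setting can recover a region that the chains omit.

First, run liftOver with minMatch set to 0.1. Then query all 62,000 regions against an independently built multispecies alignment, such as Ensembl's mammalian EPO, on matching assemblies. Accept a region if at least one base pairs with a mouse base rather than a gap. Avoid alignments assembled from the same chains, which inherit their omissions.

Only regions that fail both searches belong in your figure, labeled "not alignable by either method." That group could be about half the size of liftOver's reject list, but the evidence for that amount is narrow, so count it yourself. Divide everything placed by either source into open and closed by overlap with your mouse peaks.

Because pooling also collects false alignments, confirm that shared placements agree, inspect neighboring gene order for some rescued regions, and repeat with a stricter aligned-base requirement.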